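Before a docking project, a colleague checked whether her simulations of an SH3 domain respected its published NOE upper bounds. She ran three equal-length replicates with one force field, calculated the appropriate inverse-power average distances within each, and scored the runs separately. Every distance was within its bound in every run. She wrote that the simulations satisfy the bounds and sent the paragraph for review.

Scoring replicates one at a time is common, and it can overstate violations when a contact is too long in some runs but close enough in others. In that case, the runs must be pooled before scoring.

Here, however, every run meets every bound. The pooled distance, [mean(r^−p)]^(−1/p), always lies between the smallest and largest per-run values, so it must meet the bound as well. There is no violation to overstate, and she makes no claim about ranking force fields. Her paragraph can stand as written, and the docking can proceed.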